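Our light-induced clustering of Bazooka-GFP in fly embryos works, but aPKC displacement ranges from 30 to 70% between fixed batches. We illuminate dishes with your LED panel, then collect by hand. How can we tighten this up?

My best bet is the variable delay between illumination and fixation. If you're using CRY2, clusters begin dissolving within minutes of darkness, so aPKC can recover while you collect. I'd tackle these in order:

1. Fix the timing. Dechorionate beforehand, illuminate in a mesh basket, and transfer straight into formaldehyde and heptane, keeping the blue light on for the first five minutes of fixation.
2. Narrow the age range, because Bazooka and aPKC localisation change through cellularisation and gastrulation. Use 30 minute collections, age at 25°C and score one morphological stage.
3. Even out the dose. Use a single layer of embryos at a marked position and fixed height, and check irradiance and temperature there. Handle them under red light beforehand.
4. Standardise the readout. Stain batches together, keep imaging settings constant and normalise to dark siblings from each collection.

To find the culprit quickly, split one illuminated collection and fix it after 0, 2, 5 and 10 minutes of darkness. If that reproduces your 30 to 70% range, timing is probably enough to explain it. Also plot aPKC displacement against Bazooka clustering for each embryo. Variable clustering points to dose, delay or expression, while similar clustering with variable displacement points to stage or staining.

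If the spread persists, match maternal genotype and age, and try a series of illumination times, choosing one where the response is steady. Longer may not be better, since a partner released from its scaffold can sometimes return to the membrane, so check whether aPKC displacement plateaus or fades.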